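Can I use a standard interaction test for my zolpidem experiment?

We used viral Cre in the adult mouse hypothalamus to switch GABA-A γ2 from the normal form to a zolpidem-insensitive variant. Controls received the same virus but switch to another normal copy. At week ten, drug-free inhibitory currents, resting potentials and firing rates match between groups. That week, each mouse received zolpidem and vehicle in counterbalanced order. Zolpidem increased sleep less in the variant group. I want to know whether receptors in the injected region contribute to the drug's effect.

A hasty answer would mistake your mice for γ2 knockouts and dismiss the weaker drug response as tissue damage. That concern is real when adult neurons lose inhibition for weeks. They can appear merely overactive at one month and die over the following two, so the late phenotype may be a lesion effect. In that situation, you would need cleaved caspase-3 staining and neuron counts through the endpoint before interpreting behavior.

Your switch leaves a working subunit in place, and baseline inhibition and firing are normal at the time of testing. The sustained disinhibition that drives the problem is absent. Both groups also received the same vector.

Go ahead with your interaction test. Model sleep duration using genotype, treatment and their interaction, with session order as a covariate and a random intercept for mouse. Report how much the zolpidem-minus-vehicle response differs between genotypes, with its confidence interval, and confirm injection placement as usual. A reliably smaller response in the variant mice supports a contribution from γ2-containing receptors in that region.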